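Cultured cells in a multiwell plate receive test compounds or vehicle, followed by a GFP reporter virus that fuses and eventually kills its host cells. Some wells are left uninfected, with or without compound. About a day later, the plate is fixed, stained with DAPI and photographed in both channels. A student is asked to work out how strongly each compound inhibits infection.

**1. Why is the percentage of nuclei in green regions an incomplete answer?**

Dying cells rapidly lose GFP, and some syncytia remain attached after going dark. Their nuclei are then scored as uninfected, while the total cell count may look normal. Vehicle wells probably suffer most because their infection is furthest along. If half the infection in vehicle were dark, a compound that halved infection and left it all bright would appear inactive.

**2. How should the student calculate inhibition?**

The essential step is to find syncytia without using GFP. Segment the DAPI nuclei, keeping large clumps. Merge closely spaced nuclei, for example with SplitOrMergeObjects in CellProfiler, and filter by cluster area or nuclear count. Adjust the cutoffs until hand-marked syncytia, including dark ones, are recovered and equally dense uninfected wells yield almost none.

Next, measure GFP area above a threshold set from uninfected wells. Report nuclei, GFP area and syncytium count per imaged area, adding cluster area because merging can lower the count. A single score, which also needs validating, is the fraction of nuclei in a GFP region or a syncytium, each counted once. Use DAPI area throughout if nuclei cannot be separated. For each infection measure, inhibition is 100 × (vehicle − treated) / (vehicle − uninfected), with control means from the same plate.

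**3. What makes the answer trustworthy?**

Overlay the masks and measure the share of dark syncytia in each condition. A control antiviral should reduce GFP and syncytia while preserving nuclei. Low GFP with many syncytia suggests advanced infection or quenching, whereas low GFP with few nuclei suggests toxicity or detachment. Uninfected, treated wells reveal drug-induced clumping.

Clustering cannot recover detached cells, and the evidence for fading comes from one virus and cell line. The student should therefore follow GFP, brightfield and Annexin V over time, then fix later plates at or just before the GFP peak.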